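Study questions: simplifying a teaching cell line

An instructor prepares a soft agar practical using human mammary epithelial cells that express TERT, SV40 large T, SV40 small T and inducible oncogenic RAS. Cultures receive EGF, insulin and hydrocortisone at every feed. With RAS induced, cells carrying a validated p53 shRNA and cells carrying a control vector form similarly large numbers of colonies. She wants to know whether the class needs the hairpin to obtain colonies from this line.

Question 1. What is the usual approach, and where can it fail?

Answer. One normally compares counts in complete medium and takes similar numbers to mean that knockdown adds little. This can mislead in mammary cells with TERT, small T, RAS and functional p53, because continuous EGF, insulin and hydrocortisone can let the controls form colonies too. Such cells should be retested with RAS induced and those supplements absent for the first three days in agar, then restored.

Question 2. Does that concern apply to the instructor's cells?

Answer. It does not, because they also express large T, which binds and inactivates p53. Both lines already have disabled p53 signaling, so their similar growth is expected. Withholding supplements would be unlikely to separate them.

Question 3. How should she proceed?

Answer. She should accept the ordinary comparison, drop the hairpin and run the practical in complete medium, with uninduced wells for comparison. Her conclusion is that this line needs no additional p53 knockdown to form colonies. It does not extend to cells lacking large T.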